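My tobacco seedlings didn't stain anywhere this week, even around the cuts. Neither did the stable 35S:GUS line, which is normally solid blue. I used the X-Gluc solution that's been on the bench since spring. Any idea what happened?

Your X-Gluc solution has almost certainly gone off. The stable 35S:GUS line doesn't depend on this week's infection, so its failure points to the staining, and X-Gluc deteriorates over months at room temperature, especially in light or in aqueous buffer. Your seedlings may well have transformed normally.

Make a fresh stock from powder at 50 mg/mL in DMF. Just before use, dilute it to 0.5 to 1 mg/mL in 50 to 100 mM sodium phosphate at pH 7.0, with 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of potassium ferricyanide and ferrocyanide. Make the buffer fresh too, as ferrocyanide also ages. Cover the tissue, apply vacuum for five to ten minutes and incubate at 37 °C in the dark, overnight for transient samples. Then clear in 70% ethanol so that chlorophyll doesn't hide faint spots.

Before using any more experimental seedlings, put cut pieces of the stable line into the old and new solutions side by side. Blue within a few hours in only the new one settles it. If both stay white, check the buffer pH and incubator temperature, and leave out any fixation step, since overfixing kills the enzyme. After that, borrow X-Gluc that is known to work, in case your powder has been damp.

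Any unstained seedlings left from this week are worth staining as soon as the control works, because transient expression fades within days. You can also rinse and restain those that have only been in staining solution, but trust only a positive result. If they have already been cleared in ethanol, repeat the infection. Keep the new stock in small, foil-wrapped aliquots at −20 °C, and discard any that turn pink or red.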